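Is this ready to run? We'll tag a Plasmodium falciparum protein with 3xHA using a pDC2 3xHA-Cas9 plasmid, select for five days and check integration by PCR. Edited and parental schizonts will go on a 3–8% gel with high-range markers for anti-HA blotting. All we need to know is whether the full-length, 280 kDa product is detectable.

With two proteins sharing an epitope, you're relying on distance travelled to tell them apart, so I'd ask whether they could land together and be read as one. That ambiguity arises in plasma, where a drug's albumin-sized peak can persist without albumin, possibly because another carrier is about as large.

Your Cas9 may well remain expressed, giving a band near 168 kDa and a presumed fragment near 95 kDa, both missing from the parent. For a target of 90–100 kDa, that can counterfeit expression. Yours, however, is over 100 kDa larger than intact Cas9, your gel separates that range, and breakdown only makes Cas9 smaller.

So go ahead with the parent as your control. Score a band near 280 kDa in the edited lane alone as your full-length product. Whatever appears at the two lower positions won't change that answer.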